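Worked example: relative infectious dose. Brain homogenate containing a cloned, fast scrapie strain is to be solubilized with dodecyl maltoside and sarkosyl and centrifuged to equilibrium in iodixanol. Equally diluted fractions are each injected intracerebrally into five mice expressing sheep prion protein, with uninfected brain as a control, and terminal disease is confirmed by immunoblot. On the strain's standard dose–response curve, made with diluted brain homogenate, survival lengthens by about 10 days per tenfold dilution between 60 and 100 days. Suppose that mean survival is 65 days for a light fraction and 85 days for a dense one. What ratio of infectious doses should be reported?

Both survival times fall within the calibrated range, and their 20-day difference corresponds to two tenfold dilutions. The question is whether a curve made with crude homogenate transfers to these fractions.

The fractions contain detergent and iodixanol, and their particles have been solubilized, any of which could change retention in the brain or early uptake. However, both received the same extraction and dilution, so a shared change in efficiency shifts both survival times and cancels in the ratio. Their iodixanol contents do differ, but a diluted, largely inert solute is unlikely to move survival by weeks. A changed slope would not cancel, but the slope mainly reflects how quickly the strain multiplies in these mice, long after the injected medium has cleared.

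It is also possible that light and dense particles cause disease differently, so that survival reflects their character as well as their amount. Here they come from one cloned strain and enter the same host by the same route. After the first rounds of replication, both should generate the same population of prions and progress at the same rate. If dense particles are poorer at establishing infection, that is properly part of their lower infectious dose. A pure delay in getting started would bias the estimate, but it would need to be about 10 days to cost a factor of ten, and 20 days to erase the difference. With an implied doubling time of roughly three days, that is a substantial lag, and nothing given points to it.

I would report about 100 times more infectious dose in the light fraction than in the dense one, or roughly 2 log10, stating that this is estimated from survival time. The ratio applies to equal volumes of the fractions and does not measure particle number or infectivity per unit of PrP.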